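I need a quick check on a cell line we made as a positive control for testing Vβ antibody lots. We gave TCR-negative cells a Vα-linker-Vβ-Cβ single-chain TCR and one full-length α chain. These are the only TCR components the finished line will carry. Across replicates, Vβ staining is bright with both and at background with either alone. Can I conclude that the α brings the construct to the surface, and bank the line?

Your finished line contains exactly the chains you tested. Rescue by a lone α misleads when it is used to predict mispairing in T cells, where full-length β captures α and a supplied Cα competes for the single-chain receptor. Neither competitor will be present in your application, so the measurement already represents the conditions of use. Your single-component controls support the straightforward reading that surface expression depends on the α chain. Go ahead and bank the line, with the usual check that staining holds after thawing.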